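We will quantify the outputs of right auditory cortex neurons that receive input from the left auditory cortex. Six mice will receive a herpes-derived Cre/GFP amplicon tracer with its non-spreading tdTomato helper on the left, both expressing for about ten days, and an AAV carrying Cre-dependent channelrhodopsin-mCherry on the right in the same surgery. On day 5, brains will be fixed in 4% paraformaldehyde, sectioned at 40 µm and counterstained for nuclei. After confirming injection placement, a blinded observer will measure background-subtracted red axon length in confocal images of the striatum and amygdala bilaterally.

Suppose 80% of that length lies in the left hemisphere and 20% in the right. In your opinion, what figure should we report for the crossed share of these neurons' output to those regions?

If the injections were well placed and the measurement unbiased, the step that could still mislead you is assigning every red axon to a right-sided neuron. Your helper puts tdTomato into left auditory cortex neurons, and on day 5 it is still expressing. Being non-spreading keeps it out of their synaptic partners, but the protein still fills their own axons, which run mainly to the left striatum and amygdala, with some crossing to the right. An ordinary red channel collects both tdTomato and mCherry, and background subtraction won't remove labelled fibres.

For this to be negligible, mCherry would have to dominate, and the timing favours the reverse. Cre must cross a synapse and recombine the AAV, after which channelrhodopsin-mCherry must accumulate in distant axons. That usually takes weeks, whereas herpes-driven tdTomato is bright within days. Cortical output to these regions is also predominantly ipsilateral, so an 80:20 split favouring the left is just what the helper alone could produce. Even the right-sided 20% may be largely its label.

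I would report no crossed share from these data. The 80% most likely reflects uncrossed axons from the left injection, and reversing the figure to 20% would be equally unjustified. Repeat with about three to four weeks' survival, including mice without the AAV to confirm that helper fluorescence has cleared, or use a reporter with a distinct colour or epitope tag. Ordinary anti-RFP staining won't rescue these sections, because it recognises both proteins.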